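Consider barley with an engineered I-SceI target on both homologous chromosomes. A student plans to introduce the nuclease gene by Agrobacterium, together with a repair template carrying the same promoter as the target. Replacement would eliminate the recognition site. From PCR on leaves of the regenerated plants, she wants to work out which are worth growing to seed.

A junction band shows that sequences joined, without establishing their location or inheritance. Recombined donor can integrate elsewhere, even without nuclease, and other junctions never reach offspring. Half-cut plants with correct junctions usually fail here.

A target amplicon that resists I-SceI shows that the site itself has largely gone, and heritable targeting concentrates in these plants, about a tenth. One hunch is strong nuclease activity, and another is simply early cutting.

She should therefore digest the amplicons beside a fully cut parental control, advance resistant, junction-positive plants first, and verify inheritance and both ends in their progeny.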